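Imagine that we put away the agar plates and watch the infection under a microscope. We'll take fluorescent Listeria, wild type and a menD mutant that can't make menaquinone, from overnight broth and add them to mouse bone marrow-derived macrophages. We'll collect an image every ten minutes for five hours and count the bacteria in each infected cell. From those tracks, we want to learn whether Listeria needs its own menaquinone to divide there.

You should expect a persuasive movie of the mutant dividing normally, because that is what it does for several hours after rich broth. Grow it beforehand with scarce menaquinone, and its multiplication is impaired. Taking more frames won't uncover that difference. You have to change what goes into the dish.

So alongside the broth cultures, grow both strains overnight in minimal medium with 25 nanograms of menaquinone per milliliter. Don't leave it out entirely, or the mutant won't grow. Prepare another pair in that medium with ample menaquinone. Infect with equal viable counts, and film each condition with and without 50 micrograms per milliliter added to the infected cells.

Start each track from the bacteria that are already inside. Limited mutants get in slightly less well, and we mustn't confuse that with slower division.

Now compare the tracks. If the amply supplied mutant stalls too, or adding menaquinone changes nothing, examine your medium, starvation damage, delivery or a missing intermediate. If only the limited mutant slows, and the supplement restores it, report a requirement that depends on what the bacteria were fed beforehand.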